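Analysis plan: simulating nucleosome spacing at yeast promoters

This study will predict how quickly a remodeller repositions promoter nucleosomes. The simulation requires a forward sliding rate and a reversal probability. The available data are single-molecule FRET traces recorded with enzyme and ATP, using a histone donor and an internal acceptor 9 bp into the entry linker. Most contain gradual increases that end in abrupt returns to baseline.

Parameters will be fitted only after two checks, because dye-induced slipping would enter the simulation as natural reversal.

First, entry-labelled, exit-labelled and unlabelled substrates will undergo matched native-gel sliding assays. If entry labelling reduces the fraction shifted (product/total nucleosome intensity), exit-label recordings will supply the parameters instead.

Second, only signal exceeding enzyme-only and non-hydrolysable analogue controls will count as ATP-driven, since binding can generate approximately half the increase and comparable reset frequencies.

Support for dye obstruction is sparse and mixed, so these checks will determine whether it applies here.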